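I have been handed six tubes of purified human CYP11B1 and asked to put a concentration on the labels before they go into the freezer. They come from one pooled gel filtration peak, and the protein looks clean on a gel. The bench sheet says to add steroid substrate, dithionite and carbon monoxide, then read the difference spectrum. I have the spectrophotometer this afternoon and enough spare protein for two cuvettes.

I should form the CO complex with 5 mM Cymal-5 in place of the steroid. Dithionite reduces only part of CYP11B1 even when substrate is saturating, and the ferric remainder cannot bind CO. The bench sheet would give me a low number, whereas this detergent lets wild-type enzyme convert fully.

I'll dilute to about 1 µM, add Cymal-5 and fresh dithionite, record the reduced spectrum, then bubble CO gently until the 448 nm peak stops growing. I need absolute scans against an enzyme-free blank, since subtraction hides leftover ferric enzyme near 392 nm. If that band is gone, I'll subtract the reduced scan and calculate stock µM as (ΔA450 − ΔA490) × dilution / 0.091 for a 1 cm path.

My second cuvette gets 400 µM 11-deoxycorticosterone and no reductant. After a complete shift to about 392 nm, stock µM is A393 × dilution / 0.096. That estimate can include inactive heme, but it goes on the labels if the first cuvette reduces incompletely or develops a 420 nm bump.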